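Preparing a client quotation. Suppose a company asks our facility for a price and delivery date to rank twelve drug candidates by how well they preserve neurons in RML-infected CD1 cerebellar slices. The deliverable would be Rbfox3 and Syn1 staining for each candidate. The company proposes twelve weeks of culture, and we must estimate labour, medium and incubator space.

1. Cost 24 weeks, including 72 mL of medium per insert at three 1 mL changes weekly. Prions plateau near day 77, but markers fall detectably only around day 140. If, as seems likely, mouse-speed replication and trailing degeneration set that date, high load alone cannot justify harvesting.
2. Price a two-preparation pilot to confirm loss and rescue. Stain infected, age-matched mock and known anti-prion treatment groups on days 84, 112, 140 and 168.
3. Quote the ranking as a second stage, provisionally at days 140–168 and conditional on that pilot succeeding.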